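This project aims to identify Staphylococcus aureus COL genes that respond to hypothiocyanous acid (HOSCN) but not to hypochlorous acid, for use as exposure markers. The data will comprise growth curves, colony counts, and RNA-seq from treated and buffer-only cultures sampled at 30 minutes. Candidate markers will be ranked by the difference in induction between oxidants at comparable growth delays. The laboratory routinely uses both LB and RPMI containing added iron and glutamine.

The delay caused by a given HOSCN dose depends on the medium, in the opposite direction to what thiol content suggests. Roughly 135–250 µM arrests COL reversibly for one to two hours in LB, yet scarcely affects growth in supplemented RPMI. We will therefore use LB, since dilute stocks could make matching delays impossible in RPMI.

Fresh lactoperoxidase-generated HOSCN will be filtered and quantified with 2-nitro-5-thiobenzoate as ΔA412 × dilution factor / (2 × 14,150) mol/L, using a 1 cm path. Three independent cultures, split at OD540 0.5, will receive volume-matched doses of 0, 95, 135, 175, and 250 µM and be monitored for four hours. The selected dose, provisionally 175 µM, must stall growth beyond harvest. Hypochlorous acid will be titrated separately, because evidence for the medium effect is limited to HOSCN in one strain.

Sequencing will require undiminished viable counts and, for HOSCN samples, strong merA induction. We will then compare each oxidant's log fold changes against its own controls. Markers will be reported as applying to LB until tested elsewhere.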